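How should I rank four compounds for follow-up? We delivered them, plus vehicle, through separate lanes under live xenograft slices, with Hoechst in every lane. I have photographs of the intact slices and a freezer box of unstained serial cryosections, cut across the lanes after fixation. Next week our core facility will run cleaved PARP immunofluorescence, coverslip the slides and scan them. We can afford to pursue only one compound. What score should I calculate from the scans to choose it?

Score each compound by its positive area fraction above vehicle, but **get the slides scanned dry before the core stains them.** Your ranking depends on assigning tissue to the right lane. Hoechst that stayed in place through fixation and sectioning can spread to all nuclei in the first buffer, whether or not DAPI is used. You could end up guessing lane positions from apoptosis and crediting a compound with its neighbor's effect or a patch of spontaneous death.

1. Let the slides warm in a closed, desiccated container, and finish drying them in air, protected from light.
2. Ask for whole-section scans of Hoechst and the tissue outline, without liquid or coverslips. Release the slides only after seeing the lanes and labeled delivery face, and matching the bands to the device spacing and your photographs.
3. Have the same sections stained and rescanned. Counterstaining is fine at this stage. For any slide already wetted, scan a dry neighbor.
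4. Overlay the scans using tissue borders and holes, with cleaved PARP hidden.
5. Transfer the lane centers from the dry scan. Give all lanes strips of the same depth and width, with the width far exceeding the overlay error.
6. Calculate F = cleaved PARP-positive area / tissue area for each strip. Within each slice, use score = mean F for the compound − mean F for vehicle. Rank by the average across slices, and check that the order is consistent.

Before committing, rule out spillover. Over a couple of days, reagents may reach half a millimeter or more sideways, depending on the compound and tissue. Deliver each top dose in an isolated lane to see how far its effect carries, and avoid using the gaps as controls.

Dye spreading on hydration has only been described qualitatively, and its rate and cause are unconfirmed. Ask the core to scan a spare slide both dry and wet.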